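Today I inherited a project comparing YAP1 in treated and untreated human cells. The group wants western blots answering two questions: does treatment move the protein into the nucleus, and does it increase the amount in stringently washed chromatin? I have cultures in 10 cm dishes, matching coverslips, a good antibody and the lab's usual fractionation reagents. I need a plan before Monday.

For location, I'll use our usual fractionation, which can recover nuclear YAP1 and follow its movement. I'll compare it with the stained coverslips. If visibly nuclear YAP1 turns up mostly soluble, I'll suspect leakage during extraction and crosslink first.

The chromatin question needs crosslinking regardless. Stringent washes can remove an indirectly bound protein, and neither retained histones nor a good nuclear band would exclude that. DSP enters intact cells and is cleaved by reduction, so DTT must wait until the end.

1. I'll rinse each dish and apply 6 mL PBS containing 1 mM DSP, newly diluted from DMSO, for 30 minutes at room temperature.
2. I'll quench for 15 minutes with 180 µL of 1 M Tris pH 8.0, then rinse in PBS three times.
3. To dissolve background proteins, I'll use 400 µL of 50 mM Tris pH 8.0, 150 mM NaCl, 6 M guanidine hydrochloride, 1% Tween-20, 0.5% deoxycholate and 0.1% SDS, containing protease inhibitors and RNase.
4. After pelleting (15,000 × g, 10 minutes, 4°C), I'll do five 400 µL PBS rinses, because guanidine precipitates SDS. I'll resuspend in PBS and pellet again (10,000 × g, 2 minutes).
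5. Pelleting alone doesn't establish binding, so I'll sonicate briefly in 100 µL guanidine-free lysis buffer, digest with micrococcal nuclease and 2 mM CaCl₂ (37°C, 30 minutes), and spin (20,000 × g, 30 minutes). A DNA gel will set the enzyme dose.
6. Both fractions get LDS buffer with DTT, brief sonication and 10 minutes at 70°C.

Digestion should free roughly half the YAP1 but leave histones behind, so I'll load equal cell equivalents and check pellet H3. Actin should be largely gone.

Other labs' experience is mixed, with no known explanation, and the support is chiefly qualitative. I'll omit DSP from one dish per condition to see our own losses, and check that the trend matches the microscopy.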